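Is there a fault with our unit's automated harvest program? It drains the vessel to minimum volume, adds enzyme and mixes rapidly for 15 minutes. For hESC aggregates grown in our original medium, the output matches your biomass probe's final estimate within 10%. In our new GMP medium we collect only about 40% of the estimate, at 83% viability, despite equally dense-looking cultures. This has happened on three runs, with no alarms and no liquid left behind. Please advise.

A fault is unlikely, since the program still works with your original medium. Suspect first that cells grown in the GMP medium lyse during rapid, low-volume mixing. Lysed cells aren't counted, so viability hides the loss.

To check, take equal, well-mixed samples before harvest, one rinsed and one with matching medium carryover. Digest for 15 minutes, flicking every 5 and pipetting only at the end. If both yield far more per mL of culture than the program, shear is likely. Try slower mixing or Pluronic during culture, though neither is proven. Shorter digestion alone may not help.

If rinsing helps, add a calcium- and magnesium-free PBS wash. If both digest slowly, extend gentle digestion or harvest smaller aggregates. Intact aggregates on your strainer indicate underdigestion, while stringy material indicates lysis, where DNase reduces clumping. These can coexist, so don't simply mix longer.

If complete manual digestion also gives 40% of the estimate, recalibrate the probe in the new medium. Otherwise, harvest manually or keep the original medium until the revised program's recovery, growth and morphology hold for three passages.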